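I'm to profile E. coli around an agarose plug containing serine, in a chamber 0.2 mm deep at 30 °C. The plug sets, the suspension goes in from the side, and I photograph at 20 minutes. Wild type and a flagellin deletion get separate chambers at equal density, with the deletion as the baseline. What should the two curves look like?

My first sketch is a peak and a horizontal line. But a horizontal line assumes that pipetting delivers cells everywhere, right up to an object that was there first. Incoming liquid can pass around a wet surface without replacing the film against it, and anything suspended must then cover the last stretch by its own motion.

Here one strain swims and the other only jiggles. Taking 50 µm purely for illustration, t = w²/(2D) gives seconds for swimmers and nearly two hours for non-swimmers, with D about 0.2 µm²/s. At 20 minutes I could be dividing by almost nothing, and calling the quotient strong attraction.

So I expect a wild-type peak, but a deletion curve that starts near zero and climbs to a plateau, probably because of that stagnant film. I can't predict the width. I'll count in bands of 10 µm or less, measured from the gel edge itself, divide each profile by its distant plateau, and take the half-plateau distance as the gap. The baseline has to come from cells that swim without responding: wild type around a buffer plug, and a swimming mutant lacking the serine receptor around a serine plug, both photographed at 20 minutes.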